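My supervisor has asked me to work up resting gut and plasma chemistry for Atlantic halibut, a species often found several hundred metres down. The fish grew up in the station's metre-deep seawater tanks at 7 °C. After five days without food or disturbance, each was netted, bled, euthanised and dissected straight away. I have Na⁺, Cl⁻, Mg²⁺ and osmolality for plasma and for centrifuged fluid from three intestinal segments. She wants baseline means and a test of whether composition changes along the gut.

Can I take immediate dissection at face value here? It misleads when a fish has just been hauled from depth, because the ascent probably pushes seawater into the anterior intestine and imitates an absorption gradient. Such fish need time to recover at habitat temperature.

These halibut have lived in a metre of water and were simply lifted out. There was no haul to force water in, and they were already settled and fasted at their usual temperature. I have no reason to add a recovery period or calculate a seawater fraction.

I'll go ahead with the ordinary analysis. That means tabulating means and confidence intervals for plasma and each segment, then fitting each gut variable against segment with fish as a random effect, since every animal supplies three samples. I'll inspect the residuals and compare gut with plasma osmolality as routine quality control.

If sodium falls and magnesium rises along the intestine, I can read that in the usual way, as consistent with salt and water absorption. I'll report these as resting values for fasted, tank-reared halibut at 7 °C.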